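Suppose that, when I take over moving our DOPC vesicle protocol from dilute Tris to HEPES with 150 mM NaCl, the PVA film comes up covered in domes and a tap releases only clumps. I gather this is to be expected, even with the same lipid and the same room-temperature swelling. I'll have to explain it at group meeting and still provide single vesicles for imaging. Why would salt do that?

I can say firmly that the added NaCl changes the growth. In low-salt Tris, DOPC forms closed, separate spheres on PVA. With 150 mM NaCl it forms crowded hemispheres attached to the film, and it does so in Tris, HEPES and PBS alike, so the switch to HEPES isn't to blame.

How the salt does this is unsettled. So is the reason that tapping yields clumps. The domes may be too crowded to leave one at a time, or salt may make their membranes stick together. A picture of a clump would fit either account, so I'll present both as possibilities.

Fortunately, the remedy doesn't wait on the explanation, because gentle pipetting over a lightly loaded film gives single vesicles in saline. I shouldn't promise that cutting the lipid alone would do it, and sonication is out because it increases defects.

I'll write the new protocol with 5 µl of 1 mg/ml DOPC spread evenly over a 22 mm circle, and replace the tap with gentle pipetting of 200 µl up and down just above the swollen film.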